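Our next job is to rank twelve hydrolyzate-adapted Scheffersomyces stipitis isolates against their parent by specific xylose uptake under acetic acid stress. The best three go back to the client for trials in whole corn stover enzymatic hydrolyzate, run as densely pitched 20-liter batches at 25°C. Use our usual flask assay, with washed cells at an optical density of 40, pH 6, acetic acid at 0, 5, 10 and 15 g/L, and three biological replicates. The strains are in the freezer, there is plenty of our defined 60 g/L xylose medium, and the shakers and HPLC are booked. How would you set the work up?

Thirteen strains at four acid levels in triplicate gives me 156 flasks, which is manageable as three blocks of 52. At pH 6 most of the acetic acid is dissociated, so the stress will be moderate, but going up to 15 g/L should still separate the strains. An optical density of 40 will make the flasks oxygen limited, though identical fills and shaking keep that comparable, and the client pitches densely too. It also limits growth, which simplifies calculating uptake per unit biomass.

What bothers me is the medium. Whole corn stover enzymatic hydrolyzate contains glucose, usually more of it than xylose. S. stipitis will consume that first, with its xylose pathway repressed, and must then induce the pathway amid acetic acid and accumulated ethanol, with little oxygen. That switch is where I would expect a batch to lag or stall. Washed cells placed in xylose alone never face it under those conditions, so I could get a tight, reproducible ranking and still send back three isolates that stall once the glucose is gone. I cannot be sure the order would change, but adapted isolates could easily differ in just this trait.

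Real hydrolyzate would capture other inhibitors as well, but it would muddy the acetic acid series, and the client's trials will cover those. Retesting only my winners on mixed sugars would be too late, since I might already have discarded the best strain.

I will run the three blocks at the client's 25°C, each from independent cultures and including the parent, and add glucose to our xylose medium at their hydrolyzate's concentration, probably around 70 g/L. Cell density, pH and acid levels stay as usual. The HPLC time courses will give specific xylose uptake from glucose exhaustion onward, with any lag counted, and the three isolates that do best on that measure under acid go to the client.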